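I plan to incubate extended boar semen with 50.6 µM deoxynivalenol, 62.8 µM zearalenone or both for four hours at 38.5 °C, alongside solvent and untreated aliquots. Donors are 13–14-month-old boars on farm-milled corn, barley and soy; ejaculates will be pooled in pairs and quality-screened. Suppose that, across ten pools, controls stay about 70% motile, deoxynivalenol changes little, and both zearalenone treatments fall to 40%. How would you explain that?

Your doses work out to about 15 µg/mL deoxynivalenol and 20 µg/mL zearalenone, which helps in judging the alternatives. Farm-milled cereals could contain both toxins, so the boars may be pre-exposed. However, even appreciably contaminated feed would give roughly nanograms to tens of nanograms per millilitre in body fluids, before dilution in extender. That is hundreds to thousands of times below your additions. Any background is also shared by every aliquot of a pool. It might alter susceptibility, but it cannot by itself produce a 30-point gap from controls that remain 70% motile.

Solvent injury or exhaustion of the medium over four warm hours would have to affect the controls too. With solvent concentrations matched, their sustained motility dismisses both.

The difference between the toxins makes sense. Deoxynivalenol mainly inhibits ribosomes, and mature sperm need very little new protein to swim for four hours. Zearalenone is lipophilic and can enter membranes well within that time. At a rough 30 million sperm per millilitre, you supply about 2 femtomoles per cell, comparable to or above the cell's membrane lipid content, so even partial uptake could disturb membranes and mitochondria.

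I would explain the result as a direct effect of zearalenone on sperm motility, with deoxynivalenol doing little alone and adding nothing detectable in combination. There is no sign of synergy at these doses. Membrane integrity and mitochondrial potential stains would help locate the damage. The conclusion applies to this high in vitro exposure and does not show that ordinary dietary exposure would do the same.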